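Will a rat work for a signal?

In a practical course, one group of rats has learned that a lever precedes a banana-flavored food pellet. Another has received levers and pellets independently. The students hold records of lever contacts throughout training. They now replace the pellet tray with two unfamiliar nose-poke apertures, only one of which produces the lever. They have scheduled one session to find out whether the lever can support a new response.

Run the single session without pellets, and test whether active minus inactive pokes is larger in paired than in unpaired rats.

About four daily tests are advisable when a cue predicted ethanol, because preference may then appear only in later sessions and only in lever-engaging rats, called sign-trackers. Exploration is an unproven explanation for that delay, and brief habituation does not reliably prevent it.

This lever predicted food, for which one session commonly suffices with no habituation described. The schedule therefore stands. Laboratories differ, so confirm the separation in your own counts.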